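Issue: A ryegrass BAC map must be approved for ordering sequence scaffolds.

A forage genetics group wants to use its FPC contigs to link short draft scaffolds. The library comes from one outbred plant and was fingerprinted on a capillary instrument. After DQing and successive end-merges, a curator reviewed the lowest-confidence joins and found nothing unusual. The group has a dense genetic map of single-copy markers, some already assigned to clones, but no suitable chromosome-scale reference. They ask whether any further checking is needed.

Diagnosis: The review covered only joins added late. Unrelated regions can be fused in the first, stringent assembly if they share many bands. Because the DQer does no more than retry stricter cutoffs, it can leave those contigs intact and rich in questionable (Q) clones. They would then link scaffolds that do not belong together.

Procedure:

1. Compute Q fraction = Q clones / total clones for all final contigs, and give most of your effort to the top of the ranking. Roughly 20%, or double the map average, is a starting threshold. A contig with 18 Q clones among 60 deserves attention, whereas one with a single Q clone among four can be discounted.

2. Include contigs whose markers fall in different linkage groups, favoring those also high in Q clones. Set aside assays for some late merges and randomly drawn low-Q contigs.

3. Assay mapped single-copy markers on several clones from every part of each candidate. These results decide whether to cut, since Q fraction only sets the order of inspection.

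4. Treat a contig as chimeric if two linkage groups each anchor at least two clones. Also examine distant clusters within a group, which that rule misses. Apparent duplications that map to one interval may simply be the plant's two haplotypes.

5. When only one clone is out of place, drop it or correct its marker record, and keep the contig. This is common, so raw marker conflicts overstate chimerism.

6. Attempt to separate confirmed chimeras with a tighter build, for example at 1e-60. Most may stay joined. Divide those by hand according to the markers, and check that every piece has one map location before scaffolding.

Verification: This warning sign rests on few examples and has not worked equally well in every lab. Compare how often your high-Q and random contigs prove chimeric, and revise the threshold or inspect more broadly if the rates are close.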